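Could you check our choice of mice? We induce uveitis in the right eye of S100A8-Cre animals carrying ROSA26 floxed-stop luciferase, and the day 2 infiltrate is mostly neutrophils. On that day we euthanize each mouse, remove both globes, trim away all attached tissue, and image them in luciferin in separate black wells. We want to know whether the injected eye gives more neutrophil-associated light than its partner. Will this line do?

Light in these images comes from whichever reporter-expressing tissues sit under the camera. In a living S100A8-Cre mouse, those include glowing skin, which may hide an inflamed eye, so LysM-Cre is the better choice for live uveitis imaging. Your wells hold only trimmed globes, leaving no surrounding tissue to mask them.

Keep your line. Match luciferin concentration, time since dissection and exposure across samples. Measure flux in equal regions, subtract a luciferin-only well, and compare right with left within each mouse. Report the difference as relative signal, since it is not a cell count.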